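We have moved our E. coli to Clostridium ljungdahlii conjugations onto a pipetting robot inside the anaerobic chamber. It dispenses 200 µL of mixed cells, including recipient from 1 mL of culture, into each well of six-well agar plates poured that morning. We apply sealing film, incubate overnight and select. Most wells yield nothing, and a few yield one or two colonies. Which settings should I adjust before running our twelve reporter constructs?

Every transconjugant requires sustained contact between donor and recipient, and RK2 transfer works poorly in liquid. Fresh agar under film keeps your mixtures wet, whereas dry agar probably draws the cells together as it absorbs water.

Change the plates first. Leave antibiotic-free 1.5% agar unsealed and inverted at 37 °C for one to two days, then make it anaerobic. Drying the surface for a few minutes is unlikely to suffice.

Next, supply more cells, because only a few recipients per million acquire the plasmid. For each mating, concentrate 40 mL of recipient at OD600 0.2–0.3 and 40 mL of anaerobically washed donor at 0.2–0.5 into about 100 µL altogether. Spread this, omit the film, and let it dry completely during 12–20 hours at 37 °C. Recover the cells and embed them in selective low-melting agarose.

The evidence for drying is limited, and wells offer less area than dishes. Before committing your constructs, split one mixture between dried wells and dried Petri dishes in triplicate, and compare transconjugants per recipient. If the wells stay glossy, use dishes.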